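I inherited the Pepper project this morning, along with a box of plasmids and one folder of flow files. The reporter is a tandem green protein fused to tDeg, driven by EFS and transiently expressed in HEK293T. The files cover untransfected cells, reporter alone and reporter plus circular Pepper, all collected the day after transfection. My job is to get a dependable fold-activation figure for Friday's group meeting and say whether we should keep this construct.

I could just divide two means, but a poor answer might make me discard a perfectly good degron. First I'll overlay reporter-only and untransfected cells. If the reporter alone is bright, I'll suspect expression. EFS sounds gentle, yet in these cells it can apparently make more protein than degradation can clear.

My figure will be the mean with Pepper over the mean without, labelled as unsubtracted, because removing autofluorescence would raise it. If it comes out near two, that fits EFS overshooting the working range.

The decision about the construct needs UbC and miniCMV versions, each measured with and without Pepper at the same hour and with comparable aptamer expression. I'd anticipate something like tenfold from UbC and sixfold from miniCMV. Weakest isn't automatically best, because eventually I run short of signal. I'll keep the highest ratio with a nearly dark baseline and readable positives.

On Friday I'll explain that overload is an inference and that these expectations come from narrow conditions. Our own promoter comparison will settle which plasmid we keep.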